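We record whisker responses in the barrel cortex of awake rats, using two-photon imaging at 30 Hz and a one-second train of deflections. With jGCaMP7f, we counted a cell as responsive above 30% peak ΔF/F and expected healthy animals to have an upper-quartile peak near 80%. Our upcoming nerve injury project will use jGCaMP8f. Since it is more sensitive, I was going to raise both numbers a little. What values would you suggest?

Measure new norms in uninjured jGCaMP8f rats, and do not raise either number. Better single-spike sensitivity does not guarantee larger stimulus responses. For gratings in anaesthetized mouse V1 at 30 Hz, jGCaMP8f peaks are only about 0.4 times those of jGCaMP7f. Frames miss brief peaks, and build-up during spike trains is probably weaker. Your healthy rats could thus appear injured, although that factor is not established for awake rats or whisker stimuli.

Record the controls with your exact deflection train and frame rate. Match neuropil correction, baseline, trial count and cell inclusion to the old data, reprocessing them if needed. Divide the new typical score by the old to obtain your own ratio, and set normal limits from the spread among jGCaMP8f rats.

Replace the 30% floor with one-way ANOVA at P < 0.01 for an evoked increase. To estimate sampling loss, image a narrow field near 120 Hz and compare its peaks with those from every fourth frame. Treat blank periods identically, because noise also raises maxima.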